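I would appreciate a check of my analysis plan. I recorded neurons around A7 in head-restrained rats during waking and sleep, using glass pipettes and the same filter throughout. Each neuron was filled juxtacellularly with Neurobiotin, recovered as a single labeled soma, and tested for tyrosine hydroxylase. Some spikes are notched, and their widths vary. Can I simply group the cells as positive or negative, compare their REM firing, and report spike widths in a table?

Yes, you can proceed as planned. Width and notches cause trouble when they are used to infer which cells are noradrenergic, since ordinary spikes can be broad and noradrenergic ones can be smooth. In that situation, the timing of the trough relative to the first phase gives a better screen. You have filled and stained each recorded neuron, so your groups do not depend on waveform at all.

Assign the cells by their staining, scored without knowledge of their firing. Tyrosine hydroxylase-positive somata within A7 form the noradrenergic group, and negative somata form the comparison group. For each cell, divide the spike count in each state by the time spent in that state. Then compare the change from waking to REM between groups, accounting for cells that came from the same rat.

Measure width between the same landmarks in every averaged spike, and report it with your filter settings as a description. A positive cell with a narrow, smooth spike stays in the positive group, and no additional waveform screen is needed.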